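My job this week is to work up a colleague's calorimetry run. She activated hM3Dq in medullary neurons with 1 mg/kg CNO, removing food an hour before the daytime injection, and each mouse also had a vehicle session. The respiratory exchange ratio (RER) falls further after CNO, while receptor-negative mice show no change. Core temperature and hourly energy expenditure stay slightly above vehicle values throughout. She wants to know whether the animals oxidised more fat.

A low RER arises when fat supplies more of the fuel being burned. Strong brainstem activation can cause that through a torpor-like slowdown, and cooling or reduced expenditure would send me down towards 0.03 mg/kg. Her mice stayed warm and their expenditure never dipped, so that explanation does not apply and the dose can stand. I'll calculate fat oxidation in mg/h as 1.67 × (VO2 − VCO2), with gases in ml/h, and make the usual paired comparison with vehicle.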